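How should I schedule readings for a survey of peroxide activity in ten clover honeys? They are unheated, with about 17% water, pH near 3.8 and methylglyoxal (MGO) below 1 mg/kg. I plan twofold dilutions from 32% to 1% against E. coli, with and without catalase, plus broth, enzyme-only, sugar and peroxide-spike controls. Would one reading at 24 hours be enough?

**Best answer:** You are assigning activity by what a single blocker abolishes, which overcounts if it also disables a second inhibitor. That can happen with manuka honey, where catalase weakens MGO's effect as well. Manuka work therefore needs matched MGO controls with and without enzyme, and curves to capture the longer lag.

There has to be enough MGO to inhibit, though. Your honeys have hundreds of times less than typical manuka, leaving no meaningful MGO effect for catalase to remove.

So yes, read at 24 hours. Low-MGO honeys may give all-or-nothing growth, which suits minimum inhibitory concentrations. Record the lowest concentration that prevents growth, with and without catalase, and repeat on three separate days. Provided your controls behave, read a consistent rise with catalase as peroxide activity, and report wells that grow throughout the series as a minimum inhibitory concentration above 32%.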